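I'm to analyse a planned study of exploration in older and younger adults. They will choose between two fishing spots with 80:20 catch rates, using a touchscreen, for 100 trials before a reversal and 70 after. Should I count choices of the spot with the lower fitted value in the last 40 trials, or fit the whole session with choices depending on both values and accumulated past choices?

The count is simpler, but it gives one name to an act with several possible causes. Whichever group has more of an unintended cause will be overrated. I'm reminded of wheat leaves, whose undersides read wetter on some infrared indices, probably because structure affects the signal too.

My unintended cause is habit. If older adults cling to their first spot, I would call them more exploratory. After reversal, that old favourite is usually the lower-valued option, and discarding 30 trials won't protect me, because habit can outlive value relearning by dozens.

I'll fit the whole session. Each spot gets a trace starting at zero, updated as H ← H + η(c − H), with c equal to 1 when chosen and 0 otherwise. I'll estimate η, since one-trial stickiness misses slow habits. In P(old) = logistic(βΔQ + κΔH), with old-minus-new differences in value and trace, lower β means more randomness and higher κ means stronger habit. Before trusting either, I'll check that simulations on our schedule can separate them.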